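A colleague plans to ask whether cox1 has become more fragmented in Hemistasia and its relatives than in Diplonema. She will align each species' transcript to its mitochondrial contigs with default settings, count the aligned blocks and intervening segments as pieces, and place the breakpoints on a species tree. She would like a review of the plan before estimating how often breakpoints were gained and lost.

The counting rule needs changing, because every spurious piece adds a spurious breakpoint to the tree. Diplonemid transcripts can carry dense A-to-I and C-to-U editing near junctions, and default alignment scores it as mismatch. In Hemistasia phaeocysticola cox1, some apparent mini-modules fit a neighbouring flank once both substitutions are accepted. If they are edited module ends, as seems likely, she would be counting editing as fragmentation. Gaps in the other species need individual checks.

For each intervening segment, she should run both adjacent alignments onward into genomic sequence, oriented as the transcript is. Genomic A may pair with cDNA G and genomic C with cDNA T, and up to about 50 Ts may follow the upstream module as appended uridines. She should merge only where the fit clearly exceeds those from many identically treated shuffled flanks. Segments of a few bases should not be assigned on alignment alone, since a wrong merger deletes a true breakpoint.

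I recommend proceeding with the revised boundaries and coding unresolved breakpoints as unknown in the tree analysis.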